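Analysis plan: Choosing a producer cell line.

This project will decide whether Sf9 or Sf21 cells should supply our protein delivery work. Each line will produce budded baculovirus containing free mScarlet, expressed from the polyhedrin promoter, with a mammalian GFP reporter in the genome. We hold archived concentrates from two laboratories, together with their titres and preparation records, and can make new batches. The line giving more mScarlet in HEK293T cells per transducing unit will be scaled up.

Rank the lines using only stocks that were never filtered after concentration. That step can strip away much of the protein delivery while sparing titre, so a difference between laboratory routines could masquerade as a difference between cell lines. Normalising to titre will not remove this bias, and no general correction factor is known.

We will therefore audit the records and replace filtered or undocumented concentrates. All compared batches will share one workflow, with 0.45 µm PVDF filtration of the dilute supernatant followed by aseptic concentration and aliquoting. Batches failing a contamination culture will be remade.

Titre will be calculated as 0.1 × cells ÷ mL of stock yielding 10% GFP-positive cells at 24 hours. Cells will then receive equal, non-saturating transducing doses. The primary outcome will be background-subtracted cellular mScarlet at six hours by flow cytometry, with next-day GFP confirming matched dosing. Bulk stock fluorescence will be excluded because it also counts released protein.

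Any additional processing must first preserve cellular mScarlet delivery in a split-stock check against untreated material.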